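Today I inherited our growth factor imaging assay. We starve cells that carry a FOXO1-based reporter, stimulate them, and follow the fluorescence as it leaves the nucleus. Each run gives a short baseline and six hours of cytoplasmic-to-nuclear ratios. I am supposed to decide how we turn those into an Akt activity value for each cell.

My instinct is to use the peak, but that would probably overcredit Akt. In MCF10A cells receiving EGF plus insulin, some export persists despite Akt blockade for roughly an hour, and baseline correction cannot remove it. Our timing may differ, so I need vehicle wells and two different Akt inhibitors tested separately. I expect the inhibited traces to bump upward and then settle. Once both drugs leave almost none of the vehicle response, I can start scoring, probably using each cell's 90-360 minute median minus its baseline median.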